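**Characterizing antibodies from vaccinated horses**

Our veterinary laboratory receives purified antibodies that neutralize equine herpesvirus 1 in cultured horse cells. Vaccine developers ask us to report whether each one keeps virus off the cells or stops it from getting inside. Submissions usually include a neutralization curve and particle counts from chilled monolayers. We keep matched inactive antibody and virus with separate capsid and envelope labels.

Never report a post-attachment block from chilled monolayers alone. They may mainly register loose tethering, and an antibody with no effect there can cut retention at 37°C by about half.

1. Hold virus for two hours at 37°C with buffer, a neutralizing dose of antibody, or inactive antibody. Divide each mixture among cold, warm and infectivity assays so that the results are comparable.
2. Bind the cold portion on ice for 60–90 minutes, wash and fix. A reduction indicates impaired initial attachment. A heparin control shows only that you can detect tethering.
3. Put the warm portion straight onto cells at 37°C. This is the essential step, because it allows firmer receptor binding. After 20 minutes, substitute medium containing the same treatment, and fix 100 minutes later.
4. Count every cell-associated particle. Omit protease stripping, since both surface and internal particles have attached. Divide treated by control counts per cell to get A.
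5. Score capsids without envelope signal as penetrated. Divide the treated penetrated fraction by the control fraction to get P. Using fractions keeps poor attachment from looking like poor entry.
6. Read the assays together. With normal cold binding, low A suggests defective stable attachment, whereas normal A and low P support a penetration block. Report both effects when present, and name the cell type, because the balance can vary.
7. Compare A × P, the approximate relative capsid delivery, with relative infection. Much lower infection means that some inhibition is unexplained.
8. To check a later block, add antibody after cold binding, warm the cells and pulse briefly with polyethylene glycol. Restored infection, without a boost in controls, implicates fusion or preceding uptake. An additional attachment effect remains possible.

The support for a cold–warm difference is narrow and may not extend to this virus. Let your paired assays decide, and sample early times to check whether degradation explains low warm counts.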